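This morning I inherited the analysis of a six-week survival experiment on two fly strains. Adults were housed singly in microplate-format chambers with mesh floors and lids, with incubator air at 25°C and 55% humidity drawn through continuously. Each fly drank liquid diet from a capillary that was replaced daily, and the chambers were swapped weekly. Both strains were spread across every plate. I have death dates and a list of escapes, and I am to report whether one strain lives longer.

When single flies spend weeks sealed in with moist food, water can condense around them, and the resulting drops appear to kill some strains more than others. A lifespan gap can then reflect the enclosure. If these had been film-covered wells with food in the bottom, I would question the weekly swap and ask for replacement every two to three days, since simply giving the flies bigger wells would not solve it.

Here, though, air passes through mesh on both sides of every chamber, and the food stays in a narrow capillary. Water vapor is carried away, so there is no trapped damp air to form drops as the week goes on. The diet was also fresh each day. I see no reason to request extra transfers or a repeat.

I will do the ordinary analysis. I will censor escaped flies at their last sighting and survivors at six weeks, draw a Kaplan–Meier curve for each strain, and run a log-rank test with plates as strata. If the strains differ, I will report a survival difference on this diet.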